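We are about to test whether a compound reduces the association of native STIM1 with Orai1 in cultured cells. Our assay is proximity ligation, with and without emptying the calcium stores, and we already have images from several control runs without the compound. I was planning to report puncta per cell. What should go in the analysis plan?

Puncta from clustering proteins can grow without multiplying, so an unchanged count need not mean unchanged association. Whether counts rise for this pair varies between labs, for unknown reasons, so let your control runs decide.

Using matched amplification and one threshold per run, obtain each cell's count, total area and integrated intensity from Fiji's Analyze Particles. Keep large puncta whole, and divide area by count for mean size. Write into your plan whichever measure most reliably distinguishes emptied from full stores. Only then test whether the compound reduces that response.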